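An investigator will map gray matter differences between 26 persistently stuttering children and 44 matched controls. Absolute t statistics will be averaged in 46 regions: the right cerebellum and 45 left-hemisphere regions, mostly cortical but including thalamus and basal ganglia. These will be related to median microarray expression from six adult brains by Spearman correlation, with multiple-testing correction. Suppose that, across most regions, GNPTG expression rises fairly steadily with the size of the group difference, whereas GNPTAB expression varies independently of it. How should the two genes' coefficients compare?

Spearman correlation measures how consistently two quantities share a rank order. A fairly steady rise of GNPTG expression with the group difference therefore gives a positive coefficient, while independent variation of GNPTAB gives an expected coefficient of zero.

The cerebellum, thalamus and basal ganglia deserve consideration because their expression can differ sharply from that of cortex. Ranking limits their influence, however, since even an enormous value becomes only rank 46. A single region can shift the coefficient by roughly 0.1. Five regions occupying the top ranks on both measures could create roughly 0.3 from otherwise unrelated data, but that requires a coordinated arrangement which nothing here suggests. The GNPTG trend also runs across most regions, so it does not depend on those few, and they are unlikely to erase it. A cortex-only calculation would show their contribution.

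GNPTG should therefore have a clearly positive coefficient, larger than that of GNPTAB and likely to survive correction. GNPTAB should lie near zero, with chance scatter of roughly 0.15 either way, or somewhat more because neighbouring regions resemble each other, and will probably be nonsignificant. Because the t statistics are absolute, the GNPTG association concerns the strength of the gray matter difference and says nothing about its direction.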